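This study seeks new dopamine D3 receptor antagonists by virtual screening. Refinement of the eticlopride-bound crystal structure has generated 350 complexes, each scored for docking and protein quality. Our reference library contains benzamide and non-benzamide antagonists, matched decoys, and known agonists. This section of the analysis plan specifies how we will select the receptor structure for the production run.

Neither eticlopride's crystal orientation nor its aspartate salt bridge will be required, because pockets formed without them can screen best, and near-native models can underperform the crystal. The 25 complexes with the best combined normalized scores will be grouped by Jaccard distance between interaction fingerprints, using an initial cutoff of 0.6. Each group's highest scorer, including every singleton, will be benchmarked with the crystal on the reference library. Early recovery of the desired antagonist families will decide among them. As prior support is only retrospective, withheld antagonists will provide confirmation.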